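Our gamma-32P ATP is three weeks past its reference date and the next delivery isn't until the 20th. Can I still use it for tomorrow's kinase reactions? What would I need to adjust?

Yes, it should be fine for routine kinase reactions. Phosphorus-32 has a half-life of 14.3 days, so tomorrow, at day 22, you will have about 34% of the reference activity. A stock supplied at 10 µCi/µl will be about 3.4 µCi/µl.

1. For gel assays with a normally strong signal, use your usual volume and expose about three times longer. This also conserves stock until the delivery.

2. For weak substrates or your usual counts, add 2.9 times the volume you would use on the reference date, and reduce the water. For example, 5 µCi now takes about 1.5 µl. Try to keep the label within about 10% of the reaction volume to limit carryover of its buffer.

3. Keep the cold ATP unchanged. At the usual 10 to 100 µM, it supplies nearly all the ATP, so extra label barely affects the kinetics. If you only need a yes or no result, lowering it from 100 to 25 µM gives four times the specific activity, although the kinase may run more slowly.

4. Keep the incubation time and enzyme amount the same, since increasing them could take you out of the linear range.

5. For quantitative work, spot a known amount of tomorrow's ATP mix on a filter, leave it unwashed and count it with the samples. The resulting cpm per pmol automatically accounts for decay.

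Older stocks also accumulate some free phosphate through radiolysis and repeated thawing, so incorporation may be a little lower than predicted. Run your usual positive control and a no-enzyme blank, and compare samples within the experiment. If the bands are faint, put the gel back on the phosphor screen overnight before repeating anything.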